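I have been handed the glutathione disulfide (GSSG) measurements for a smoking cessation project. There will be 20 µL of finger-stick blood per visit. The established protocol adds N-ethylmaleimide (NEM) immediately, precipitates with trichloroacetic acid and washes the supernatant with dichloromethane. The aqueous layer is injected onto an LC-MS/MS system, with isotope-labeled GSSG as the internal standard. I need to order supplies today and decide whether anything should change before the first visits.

The dichloromethane wash after NEM catches my eye, especially with so little blood. That step causes trouble when the extract goes on to form a large share of a glutathione reductase cycling reaction. There it takes away about half the rate, probably because dissolved solvent inhibits the enzyme, and I would use three five-volume octanol washes instead.

These extracts, though, go onto a column and into a mass spectrometer. The signal comes from GSSG ions, and there is no reductase to inhibit. Octanol would give me nothing back, and I would have to revalidate a working method. I am keeping dichloromethane.

The ordinary precautions still apply. I will get the blood into NEM at once and keep the exposure short and consistent. I will add the internal standard before precipitation and take the upper, aqueous layer after the wash. Each batch will have calibrators, blanks and quality controls. I will convert the ratio of GSSG to labeled GSSG peak areas with the calibration curve and correct for dilution. The supply order can go in unchanged.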